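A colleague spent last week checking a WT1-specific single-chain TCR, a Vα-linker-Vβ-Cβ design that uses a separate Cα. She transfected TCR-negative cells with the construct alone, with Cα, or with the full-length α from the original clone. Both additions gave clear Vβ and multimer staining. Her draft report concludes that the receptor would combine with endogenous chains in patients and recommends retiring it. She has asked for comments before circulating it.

The recommendation is premature. Her α chain had no β to capture it, and faced no separate Cα competing for the construct. Nearly any α gives rescue under those conditions, and competition can shrink the signal severalfold.

She should repeat the α sample with a nonparental full-length β from another Vβ family, reading the construct's Vβ. CD3 would also count ordinary αβ receptors. She should then test α plus Cα, with and without β, for retained multimer binding. Several unrelated human α chains belong in the panel too.

Her multimer result is also ambiguous, because the construct can bind after simply borrowing the α chain's constant domain. She needs a CDR3α point mutant that expresses with Cα but cannot bind. If parental α restores its binding, Vα has truly been replaced.

Should replacement survive both competitors, or appear on confirmation in primary T cells, she can try a disulfide between Vα and the linker's C-terminal end. Retirement becomes a reasonable proposal if the problem persists after that.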